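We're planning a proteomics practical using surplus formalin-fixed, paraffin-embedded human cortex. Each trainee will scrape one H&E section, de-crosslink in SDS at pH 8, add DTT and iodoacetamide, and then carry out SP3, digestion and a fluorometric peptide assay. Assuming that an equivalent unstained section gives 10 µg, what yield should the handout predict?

Your benchmark lacks something that the trainees' samples will bring from an earlier treatment. Such carryover can inhibit the next reaction, however good the starting material is. Nanopore users meet this when extra DNA extract gives a poorer sequencing library, reportedly because its elution buffer comes too.

Here the carryover is stain, present while you reduce and alkylate. For H&E brain the loss can reach 80%, probably on account of eosin. Your trainees could see as little as 2 µg and blame their pipetting.

Rewrite the handout so that SP3 protein clean-up comes first. Have them shake lysate and beads with 2.5 volumes of acetonitrile for 10 minutes, then wash twice with 70% ethanol and once with acetonitrile. In 50 mM ammonium bicarbonate, they should reduce with 10 mM DTT at 50 °C, cool, and alkylate with 20 mM iodoacetamide in darkness, for 45 minutes each. After digestion, they can expect somewhere near 10 µg.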